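To follow a vitamin into the coenzyme NAD+, biochemists tag its ring and look for the tag in the product. In mice whose normal route is blocked, the vitamin can still boost NAD+ while the tag goes missing, probably traded away by an enzyme. Only measuring untagged product as well exposes the increase.

The method asks two questions at once, whether product was made and whether the tag survived. A no to the second passes for a no to the first.

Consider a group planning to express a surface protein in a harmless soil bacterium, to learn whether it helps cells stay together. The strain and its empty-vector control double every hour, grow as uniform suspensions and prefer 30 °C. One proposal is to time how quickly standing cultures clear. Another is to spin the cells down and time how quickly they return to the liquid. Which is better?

The first proposal also bundles two questions, so failure on either looks like inactivity. Can the cells hold on, and can they form sinking clumps while floating apart? Clumping, like the surviving tag, is incidental to what the group wants to know, and its absence could get a cohesive protein dropped. Here, though, measuring more things in the same tube won't help, because the necessary contacts may never have formed.

The second proposal creates them. In a marine bacterium, surface proteins can make a pellet slower to disperse while leaving settling and biofilm tests unchanged. That is grounds for checking a soil species, with no guarantee of the outcome. Start with 5 mL at an optical density of 0.5, spun at 3,200 × g for five minutes. Roll the intact pellet in its own liquid at 33 rpm, sampling the top for two hours. Adjust the spin and timing until the control disperses over several readings, then compare the strains in three independent experiments.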